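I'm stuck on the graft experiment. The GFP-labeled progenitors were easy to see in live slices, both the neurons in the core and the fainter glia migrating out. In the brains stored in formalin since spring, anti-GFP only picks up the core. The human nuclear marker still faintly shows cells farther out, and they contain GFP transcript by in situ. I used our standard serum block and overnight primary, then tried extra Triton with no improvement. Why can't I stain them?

Your best bet is overfixation, and the missing step is antigen retrieval. Months in formalin crosslink the tissue and mask epitopes, so the GFP-rich core can still stain while fainter glia with thin processes drop below detection, making the graft look mainly neuronal. The weak human nuclear marker fits this, and the transcript argues that the cells are present and haven't silenced the reporter. Extra Triton can't help because it doesn't reverse crosslinks.

Wash adjacent sections thoroughly in PBS, then compare no retrieval, 10 mM citrate at pH 6, and Tris-EDTA at pH 9. Use 80°C for 30 minutes for floating sections, or about 95°C for 20 minutes for sections well dried onto adhesive slides. The pH 9 buffer often recovers more but is harder on tissue. Another option for floating sections is 0.1 M Tris, pH 8.0, with 50 mM glycine at 80°C for 15 minutes, though that may be too mild after months in formalin. Let them cool in the buffer, rinse, block as usual, and incubate for 48 to 72 hours at 4°C in a polyclonal anti-GFP known to work after retrieval, starting around 1:500 to 1:1,000. Heat can destroy remaining native fluorescence, so rely on the antibody.

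Include the human nuclear marker, an ungrafted region in each condition (heating can change background) and, if available, a briefly fixed graft. Judge retrieval by the fraction of outlying human nuclei with GFP labeling at identical settings, since the core stains either way. If both markers improve in the outlying cells, masking was the problem. If only the nuclei improve, try another GFP antibody, then tyramide amplification or biotin-based DAB after quenching peroxidase, since the glia may simply contain little protein. If the background is bright, formalin autofluorescence may also be hiding them, so use a far-red secondary. Expose for the migrating cells and let the core saturate while you look.

Should retrieval fail, your in situ already works, and you can pair it with glial probes or immunostaining to map and identify the cells, though you'll lose fine morphology. Move the remaining brains into PBS with 0.02% azide at 4°C now, and fix the next cohort for only about 24 hours in 4% paraformaldehyde. Even routine fixation may hide GFP in dim astrocytes, so compare heated and unheated sections there too, and skip retrieval if it adds nothing.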